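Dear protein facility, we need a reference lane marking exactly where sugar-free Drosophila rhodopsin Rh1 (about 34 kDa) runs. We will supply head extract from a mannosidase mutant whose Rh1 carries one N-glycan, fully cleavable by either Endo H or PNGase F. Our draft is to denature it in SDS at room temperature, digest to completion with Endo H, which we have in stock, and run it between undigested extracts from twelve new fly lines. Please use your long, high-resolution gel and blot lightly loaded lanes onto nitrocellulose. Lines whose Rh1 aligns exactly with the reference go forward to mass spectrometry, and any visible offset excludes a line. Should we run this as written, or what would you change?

Because any visible offset excludes a line, we should ask what each step leaves in the reference tube. SDS at room temperature is sensible, since boiling aggregates rhodopsin. The mutant's unusual glycan is also fine, because you know it can be cleaved completely. Nitrocellulose will not move one band relative to another, and light loading keeps bands sharp.

Complete digestion, however, does not always mean complete sugar removal. Endo H cuts between the two innermost N-acetylglucosamines and leaves one on the protein. That adds about 200 daltons, or 0.6% of Rh1's mass. On an ordinary gel we would ignore it. On a long gel with thin bands it could amount to a few tenths of a millimetre, or more if the sugar affects SDS binding. Truly sugar-free Rh1 could then run just below your reference, and you would discard the very lines you want. Mass spectrometry could not catch the mistake, because those lines would never reach it.

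PNGase F removes the whole glycan, so let us ask what else it does. It turns the attachment asparagine into aspartate, adding one dalton and one negative charge, which usually matters little under a coat of SDS. It is inhibited by SDS, but the NP-40 in its standard reaction protects it. That detergent and the buffer salts can alter how a lane runs, so the neighbouring lanes should contain them too. Finally, the enzyme is itself about 35 kDa. Your antibody should ignore it, but a large excess could distort the Rh1 band.

Make the reference with PNGase F instead of Endo H, keeping room-temperature denaturation. Use only as much enzyme as complete digestion requires, and put all samples in the same final buffer, including NP-40. I am certain Endo H leaves a sugar behind. A visible shift is only a risk, but your exact-alignment rule makes it worth avoiding.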